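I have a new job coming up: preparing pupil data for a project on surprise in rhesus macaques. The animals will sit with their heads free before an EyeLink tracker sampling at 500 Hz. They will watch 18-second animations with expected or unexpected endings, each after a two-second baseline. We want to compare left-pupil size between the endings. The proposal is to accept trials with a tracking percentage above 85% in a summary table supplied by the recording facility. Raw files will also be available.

A quick average of the accepted trials could report a surprise response for endings during which the left pupil was hardly measured. I have no definition of the facility's percentage, so I cannot yet rule that out.

My concern comes from head-free SMI RED250 recordings processed in BeGaze. There, long gaps carry blink labels, the tracking ratio does not count them as lost, and many badly incomplete trials pass. A nearly flawless score can accompany a loss of about a third of one eye's signal. Whether an EyeLink recording macaques behaves similarly is unsettled. If it does, interpolation would replace the response I care about with a drawn line.

So the raw files come first.

1. I will export timestamps, left-pupil sizes and event labels for every candidate trial and its baseline. A handful of clean examples would tell me little about the others.
2. With nothing smoothed or filled in, I will count positive pupil values that lie outside labeled blinks.
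3. I will divide by duration times sampling rate, which is 9,000 per animation and 1,000 per baseline. This is coverage.
4. I will find each period's longest blink and set coverage beside the facility's percentage.

If brief, ordinary blinks explain the difference, I will keep the proposed screen and remove blinks normally.

If I find large deficits or blinks lasting seconds, my first attempt will borrow the RED250 limits. I will reject trials with a blink over 5,000 ms, or over 500 ms in the baseline, and watch coverage for accumulated shorter gaps. The baseline minimum of 200 valid samples at 250 Hz scales to 400 at our rate. Then I will strip zeros and blinks, with a 100 ms margin on each side of blinks, and report usable seconds and losses by rule.

I will request the raw files along with the first summary table and compare endings only after this count.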